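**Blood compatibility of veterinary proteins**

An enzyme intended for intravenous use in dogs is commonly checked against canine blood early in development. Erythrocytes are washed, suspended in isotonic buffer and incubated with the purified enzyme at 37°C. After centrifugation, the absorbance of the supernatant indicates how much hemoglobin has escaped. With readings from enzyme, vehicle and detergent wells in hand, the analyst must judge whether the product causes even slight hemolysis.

That judgment depends chiefly on the negative control. Washing removes the plasma proteins that stabilize erythrocytes, so cells in vehicle alone may lyse appreciably. An enzyme can restore some protection, probably by coating plastic and membranes, even while injuring the cells in another way. Equality with vehicle is therefore insufficient evidence of compatibility.

Set the baseline with bovine serum albumin (BSA) dissolved in the same vehicle. Match its molarity to each enzyme dose, and match by mass as well when the proteins differ greatly in size. Incubate all conditions together, sampling at time zero to reveal how much background develops. With A denoting absorbance,

Hemolysis (%) = 100 × (A_enzyme − A_BSA) / (A_detergent − A_BSA).

Record the vehicle result separately. Its excess over BSA, relative to complete lysis, approximates the activity that a vehicle baseline would conceal. Because acceptance limits are commonly 2–5%, even a modest gap matters. Evidence on its usual size is thin, so each laboratory should measure its own. Confirm weak positives with a dose response and an inactive mutant or another inert protein.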